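Someone reconstructing cell lineages would naturally assume that refining the dates on a fixed family tree improves it. Yet the estimated growth rate can become far too high, possibly because misplaced cells cannot be moved and the model crowds divisions early instead.

Fat analysts can be similarly misled by assigning one NMR decay shape to each crystal form. The fit finds α crystals that aren't there, probably because that term collects what another rigid shape misses. In each case, an error in the locked part seems to surface in an unlocked one.

Keep this in mind when booking our surgical microscope.

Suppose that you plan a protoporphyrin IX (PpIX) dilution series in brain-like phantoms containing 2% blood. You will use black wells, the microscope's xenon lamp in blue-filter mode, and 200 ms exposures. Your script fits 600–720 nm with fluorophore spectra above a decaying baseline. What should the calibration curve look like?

Your baseline is locked like the tree or the decay shape, leaving the amplitudes to compensate. White light escaping the filter reflects off the phantom and can tilt the real background upward. The misfit will widen your uncertainties, and the weakest dilutions will probably read low, making the instrument seem less sensitive than it is. That direction comes from PpIX peaking in the window's shorter half, and the analogies cannot supply it.

We recommend a linear baseline with both intercept and slope unrestricted. Include matched PpIX-free wells, and add curvature only if their residuals show systematic structure. Accept a pixel when its amplitude exceeds its own 99.99% confidence half-width, since a single concentration cutoff won't carry over to bloodier samples.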